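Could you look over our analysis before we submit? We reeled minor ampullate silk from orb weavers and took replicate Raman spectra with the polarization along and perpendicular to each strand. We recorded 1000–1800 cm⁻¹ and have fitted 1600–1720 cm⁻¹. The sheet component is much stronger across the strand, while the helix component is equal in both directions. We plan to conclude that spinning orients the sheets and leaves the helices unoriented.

Your fitting window contains only one helical band, and its balance has two explanations. The helices could be random, or aligned α- and 3₁-helices could be offsetting each other at 1658 cm⁻¹. You have already recorded the bands that test this.

First, widen the fit to 1150–1750 cm⁻¹. Model both polarizations at once on their original scale, with matching positions, widths and line shapes. Use about six amide III components, including 1266 and 1241 cm⁻¹, and resolve 1416 cm⁻¹ from its neighbors.

Next, evaluate P = (I∥ − I⊥)/(I∥ + I⊥) using heights. Test its stability across replicates, starting guesses and neighboring widths, and verify that coil gives roughly zero.

Retain your conclusion, worded as "consistent with random," only if the added bands are also isotropic within narrow errors. Should 1266 and 1416 be distinctly polarized, report oriented helices, likely of both forms. Polarization confined to 1241 could come from your sheets.

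Finally, because support for such offsetting is still slim, corroborate any orientation with polarized infrared near 1265 cm⁻¹.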